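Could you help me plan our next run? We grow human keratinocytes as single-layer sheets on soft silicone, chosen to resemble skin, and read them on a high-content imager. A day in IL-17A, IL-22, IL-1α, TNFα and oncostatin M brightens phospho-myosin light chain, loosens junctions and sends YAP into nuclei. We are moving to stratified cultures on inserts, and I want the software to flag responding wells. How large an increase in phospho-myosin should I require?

Your bright signal probably comes from stress fibers anchored to matrix, whereas upper epidermal cells rely on junctions that these cytokines weaken. Expect stratified cultures to lose phospho-myosin by 24 hours. Monolayers gain it even on soft supports, so your silicone cannot predict this. Loose junctions and nuclear YAP occur in both formats and cannot tell you the direction.

Drop the required increase. Since the evidence comes mainly from one cell line, pilot independent inserts first. Divide treated by untreated background-subtracted epidermal intensity, and set your threshold from those ratios, anticipating values below one.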